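When does seeing a marker mean you've seen its owner? People map the gene-silencing complex HUSH by following one member, MPP8. But MPP8 keeps other company on the genome, and its signal can climb while HUSH itself is disappearing.

Or take mouse neutrophils, immune cells removed with an antibody against Ly6G. In allergic lungs many eosinophils display Ly6G too, and can vanish alongside them, probably through direct depletion. Either way, something else's behaviour is booked to the target.

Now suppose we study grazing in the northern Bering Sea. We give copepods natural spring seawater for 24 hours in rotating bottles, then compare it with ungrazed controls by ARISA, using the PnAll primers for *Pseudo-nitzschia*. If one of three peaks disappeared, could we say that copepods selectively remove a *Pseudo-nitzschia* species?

Notice that we've again let one tag establish identity in a mixed crowd, where anything sharing it will be mistaken for our subject. The primer site corresponds to Ly6G, the copepods do the removing, and another diatom could be our eosinophil. We might announce selection within a genus when the animals simply ate a different genus.

And there is such a diatom. In Arctic waters PnAll commonly amplifies *Fragilariopsis oceanica*, giving 190 bp. So calibrate your sizes against sequenced products and ask which peak vanished. If it's 190, no *Pseudo-nitzschia* species was shown to disappear. If it's unidentified, sequence it, because it may be another polar genus. Then compare richness and proportions between bottles using confirmed targets only.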